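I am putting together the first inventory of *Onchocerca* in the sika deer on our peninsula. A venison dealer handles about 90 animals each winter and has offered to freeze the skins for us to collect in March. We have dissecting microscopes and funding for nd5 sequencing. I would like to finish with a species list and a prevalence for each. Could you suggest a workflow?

Ask the dealer to let you work beside the skinning line, because you need to see the carcasses too. In red deer, removing the skin sorts the parasites: *O. jakutensis* nodules stick to it, and *O. flexuosa* nodules tend to stay in the fascia over the back muscles. A freezer full of skins can therefore lack a common species and hide mixed infections. The evidence is limited even in red deer, and sika may differ, so build in your own check.

1. Choose animals before anyone looks for lumps, for example by taking every deer on set days.
2. Give each skin and carcass the same number, and have trimming delayed until you finish.
3. Go over the flesh side of the skin, particularly the lower back and thighs.
4. Go over the carcass fascia from the shoulder blades to the sacrum, then the thighs. Protect this step if time runs short.
5. Tube nodules separately, noting animal, surface and body region. Enter any surface you could not see as unexamined.
6. For species that form no nodules, take skin pieces of about 8 by 10 cm from the carpal joints and sternum. Shave them and digest with subtilisin, which is more reliable than methylene blue staining.
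7. Identify worms by morphology and nd5, since position alone does not establish species. An unmatched sequence may simply lack a reference.
8. Make a table of species by surface. It will show whether this dealer's skinning separates the species in sika.
9. For each species, divide infected animals by animals examined in the appropriate tissue.

If frozen skins are all you can get, list the species you confirm and say that those living in the fascia were not adequately sampled. Put no upper limit on their prevalence, and leave open which species dominates.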